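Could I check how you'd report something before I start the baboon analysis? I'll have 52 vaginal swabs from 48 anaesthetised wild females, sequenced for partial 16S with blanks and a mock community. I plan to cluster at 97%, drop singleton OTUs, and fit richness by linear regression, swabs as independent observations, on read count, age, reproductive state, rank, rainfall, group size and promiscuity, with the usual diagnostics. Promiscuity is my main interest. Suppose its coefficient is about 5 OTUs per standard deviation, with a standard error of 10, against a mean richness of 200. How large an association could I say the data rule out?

What you can rule out comes from the confidence interval, so the thing to examine is whether that standard error of 10 is trustworthy. Repeat swabs from one female could resemble each other and make it too small. However, you have only four more swabs than females. If four females each contribute two perfectly correlated swabs, the variance rises by roughly 15% and the standard error by about 7%, moving your upper limit from 25 to around 27 OTUs. The real effect is probably smaller, since vaginal communities change with reproductive state, and the repeats give no particular reason for the slope to be biased. Your independence approximation is reasonable.

The other consideration is how well your score captures promiscuity. A noisy measure would pull the slope towards zero, so the bound for true sexual exposure could be wider. With a reliability of 0.8, for example, it would widen by roughly 12% per standard deviation, and reliability would have to fall to about 0.25 to double it. Nothing you describe suggests that, and stating the result for promiscuity as measured covers the point.

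With a little over 40 residual degrees of freedom, your 95% interval is 5 ± about 20, or roughly −15 to +25 OTUs per standard deviation. Against a mean of 200, that is about −7.5% to +12.5%. You could write: "We found no clear association between measured promiscuity and OTU richness after adjustment for covariates (5 OTUs per SD, 95% CI −15 to 25). The data are inconsistent with increases larger than about 13% of mean richness, or decreases larger than about 8%, per SD." Smaller associations, such as a 5–10% increase per standard deviation, remain compatible with your data.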